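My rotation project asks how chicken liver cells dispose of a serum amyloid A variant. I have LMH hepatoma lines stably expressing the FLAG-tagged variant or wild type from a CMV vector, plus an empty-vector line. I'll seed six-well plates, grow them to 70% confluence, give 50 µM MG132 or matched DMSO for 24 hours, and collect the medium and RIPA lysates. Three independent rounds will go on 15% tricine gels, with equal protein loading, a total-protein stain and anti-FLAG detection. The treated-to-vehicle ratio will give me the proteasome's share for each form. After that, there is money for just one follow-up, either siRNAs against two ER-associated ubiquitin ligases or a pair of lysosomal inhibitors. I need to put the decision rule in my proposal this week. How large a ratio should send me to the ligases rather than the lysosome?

Any cutoff assumes that the ratio reflects proteasomal degradation alone, and I doubt that it will. At 50 µM, MG132 is likely to inhibit lysosomal cathepsins and calpains too, so both routes I want to distinguish could produce accumulation. Over 24 hours it may also increase CMV-driven expression, raising the FLAG signal without any change in disposal. Toxicity could push the other way by suppressing translation or killing the highest expressers. Three rounds would simply reproduce these biases, and wild type cannot reliably correct them because the two forms may respond differently to stress.

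The detection side worries me less. Tricine gels suit such a small protein, the empty-vector line identifies nonspecific bands, and the total-protein stain checks loading. Collecting medium matters because serum amyloid A is secreted, although leakage from dying cells could resemble secretion after such a long treatment. An aggregating variant could escape into the RIPA pellet, so disappearance alone would not prove degradation, but rescue by a selective inhibitor would be informative.

I therefore need to measure loss of existing protein over a period the cells tolerate. Blocking synthesis largely removes the promoter problem, and a selective inhibitor removes most of the overlap with lysosomes. Even then, proteasome dependence would only make the ER ligases reasonable candidates.

My proposal will give no threshold for the 24-hour ratio. I'll replace that treatment with a cycloheximide chase sampled at 0, 1, 2 and 4 hours, starting in fresh medium and summing lysate and medium as fractions of each well. I'll also replace MG132 with about 1 µM epoxomicin, added an hour beforehand, against DMSO. If it prevents at least half of the variant's loss in all three rounds, a pragmatic cutoff, I'll choose the ligases. Clear loss with less rescue will send me to the lysosomal inhibitors, while no measurable loss will justify neither purchase yet.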